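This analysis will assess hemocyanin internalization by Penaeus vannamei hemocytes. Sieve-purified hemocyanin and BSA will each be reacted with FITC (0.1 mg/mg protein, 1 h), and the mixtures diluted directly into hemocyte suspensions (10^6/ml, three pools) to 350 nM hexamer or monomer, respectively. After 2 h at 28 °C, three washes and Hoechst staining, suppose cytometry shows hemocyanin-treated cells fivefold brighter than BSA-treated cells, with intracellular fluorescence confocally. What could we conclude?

FITC could give a signal independently of hemocyanin uptake. Attached dye can alter protein binding, but both proteins receive the same dye per unit mass, making this a secondary concern. The larger problem is that unreacted FITC is never removed or quenched. It can enter cells and react covalently with their proteins, leaving intracellular fluorescence that survives washing.

BSA does not control for this, because dye is added by mass while protein is dosed by molarity. At 350 nM, a roughly 450 kDa hexamer gives about 160 μg/ml protein and 40 μM total FITC. BSA, at 66 kDa, gives about 23 μg/ml and 6 μM. Hemocyanin-treated cells thus receive nearly seven times more dye, and a substantial fraction probably remains unreacted after one hour. That could explain the entire fivefold difference. Even without free dye, equal nonspecific fluid uptake would give a similar ratio, since each hexamer carries more label.

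The result would therefore establish neither hemocyanin internalization nor selectivity, although both remain possible. The conjugates should be desalted or dialyzed, their labeling measured, and uptake compared at matched mass with correction for brightness. A protein-free dye preparation processed identically and competition with unlabeled hemocyanin would then test carryover and specificity.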